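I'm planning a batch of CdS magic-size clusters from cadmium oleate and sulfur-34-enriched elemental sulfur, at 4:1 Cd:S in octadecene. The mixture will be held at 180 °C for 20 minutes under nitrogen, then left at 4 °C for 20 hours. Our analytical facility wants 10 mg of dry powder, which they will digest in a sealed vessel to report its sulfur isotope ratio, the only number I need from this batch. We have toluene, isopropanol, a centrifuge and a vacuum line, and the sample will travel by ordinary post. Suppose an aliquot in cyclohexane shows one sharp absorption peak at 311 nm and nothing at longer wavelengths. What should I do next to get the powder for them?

A sharp peak at 311 nm with nothing beyond it fits CdS magic-size clusters without appreciable larger dots. With your 4:1 ratio, they will be sitting in octadecene alongside plenty of spare cadmium oleate and perhaps some unreacted sulfur. The facility will destroy the sample, so what matters is whether the workup preserves its sulfur isotope ratio.

These clusters can be delicate. Alcohol, drying or warm days in the post could shift them to another isomer or let them aggregate and grow. That would matter for spectroscopy, but rearranging the solid leaves the same sulfur atoms in the vial, so I see no need for cold shipping or a special antisolvent.

Could washing bias the ratio? Chemical fractionation is typically measured in parts per thousand, which is small beside a substantial enrichment, and precipitating whole clusters should barely discriminate at all. Any unreacted sulfur carried along comes from the same enriched stock. Foreign sulfur would dilute the label, but none of your listed solvents or ligands contains it, apart from trace impurities.

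Leftover cadmium oleate and octadecene are more of a practical nuisance, since they add weight and can make the product waxy. They lower the sulfur content without changing the ratio, and even a few percent sulfur in 10 mg gives hundreds of micrograms, which should be ample. Sealed digestion should also retain sulfur that might otherwise escape as hydrogen sulfide.

So go ahead with the ordinary workup. Disperse the batch in a little toluene, add roughly three volumes of isopropanol or enough to cloud it, and centrifuge. Repeat that twice, dry the pellet under vacuum at room temperature, and post at least 10 mg in a tightly capped vial, packed as required for a cadmium compound. My one precaution is to tell the facility the approximate sulfur-34 enrichment, so they can choose suitable calibration and avoid carryover into natural-abundance samples. I am confident this will give the number you need, even if the 311 nm peak doesn't survive the journey.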